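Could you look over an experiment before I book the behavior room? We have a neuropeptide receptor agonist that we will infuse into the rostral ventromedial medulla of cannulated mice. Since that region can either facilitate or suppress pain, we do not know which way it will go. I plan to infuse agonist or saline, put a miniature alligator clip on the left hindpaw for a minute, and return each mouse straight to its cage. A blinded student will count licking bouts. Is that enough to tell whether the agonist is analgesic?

It needs two additions: have your student time paw shaking, and leave the mouse on camera after the clip comes off. Strong analgesia reduces licking, but heightened pain can too, probably because a mouse busy shaking its paw has less chance to lick it. Your current plan could give the same answer for opposite effects.

After the infusion, record an undisturbed baseline to see whether the agonist itself triggers either behavior. Then record your minute of pinch and a set interval afterward. Try five minutes, using a few pilot mice to make sure saline animals recover within that time.

Ask the student to timestamp when each shaking or licking episode starts and stops throughout, and to give you durations and bout counts. Counting separate licks is unreliable. Commit now to three main outcomes, namely time shaking under the clip, licking under the clip, and licking after release.

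Should you want a single figure for the pinch, add shaking and licking seconds, counting overlap only once, and divide by the seconds observed. Present both behaviors beside it, because the figure is unvalidated and can mask a trade between them.

If agonist mice shake more and are still licking after the controls have stopped, conclude that the response is heightened, however little they licked under the clip. You can claim analgesia if responding decreases, no other pain behavior fills the gap, and movement is unimpaired.

Also tally jumps and escape attempts and add an open-field session, both to check movement and to look for general hypervigilance. Then see whether another sustained stimulus, such as mustard oil, gives the same direction. Do not dismiss an effect because heat latencies or formalin licking stay unchanged, as formalin licking may have no room to rise.

Support for this reversal is still slim, and the competition explanation is an inference. A per-mouse plot of shaking against licking, together with the bout timelines, will help you judge whether it is happening in your animals.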